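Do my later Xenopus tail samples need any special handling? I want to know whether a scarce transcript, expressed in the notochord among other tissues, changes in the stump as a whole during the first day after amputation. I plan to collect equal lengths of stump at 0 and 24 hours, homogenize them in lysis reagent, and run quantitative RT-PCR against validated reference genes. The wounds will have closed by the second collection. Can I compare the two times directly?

**Best answer:** Yes, you can. Wound closure matters when you stain whole tails by in situ hybridization. There, qualitative evidence shows that conditions which reveal a scarce transcript in a freshly cut notochord can leave a healed one faint, likely because reagents have trouble getting in. Someone facing that result should compare healed tails with tails recut after fixation, using sense controls, before claiming that expression has gone.

You are homogenizing the tissue and measuring extracted RNA. No probe has to enter an intact notochord, so a closed wound needs no adjustment. Recutting the tips would only discard some of the tissue you want to measure. Your result will describe the whole stump rather than the notochord specifically, which matches your question.

Collect independent pools at each time, extract them identically, and include your usual no-template and no-reverse-transcriptase controls. Then normalize to your reference genes and report the 24-hour level relative to the 0-hour level as planned.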